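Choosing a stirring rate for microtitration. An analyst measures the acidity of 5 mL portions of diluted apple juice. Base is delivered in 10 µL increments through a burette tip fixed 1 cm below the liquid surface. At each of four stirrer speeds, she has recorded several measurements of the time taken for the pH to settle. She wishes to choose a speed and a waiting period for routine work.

A direct comparison of speeds is sufficient. Delivery height becomes a second variable when titrant drips from above, because a few centimetres of fall can accelerate mixing as much as doubled stirring, provided the circulation is strong enough. An immersed tip releases no falling drops, so that effect cannot occur here. The analyst should plot settling time against speed and choose the lowest speed beyond which improvement is lost in replicate scatter, avoiding any that draws in air. She then sets the wait slightly above the longest settling time at that speed.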